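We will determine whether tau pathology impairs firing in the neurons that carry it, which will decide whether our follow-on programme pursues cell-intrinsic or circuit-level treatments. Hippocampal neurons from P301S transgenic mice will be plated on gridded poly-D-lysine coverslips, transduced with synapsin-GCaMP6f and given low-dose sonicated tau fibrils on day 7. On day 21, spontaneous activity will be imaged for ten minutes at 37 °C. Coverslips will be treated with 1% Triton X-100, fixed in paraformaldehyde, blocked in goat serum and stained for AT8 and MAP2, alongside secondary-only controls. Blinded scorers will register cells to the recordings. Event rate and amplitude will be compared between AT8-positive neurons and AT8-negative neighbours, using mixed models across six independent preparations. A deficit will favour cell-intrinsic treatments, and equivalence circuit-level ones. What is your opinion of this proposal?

Because equivalence will redirect a whole programme, I want to know what could make these two groups look alike even if tau harms the cells carrying it.

AT8 reports whatever phosphorylated tau remains on the coverslip. Applying 1% Triton before fixation washes out soluble tau, so the stain mainly marks insoluble aggregates. That suits inclusion counting, but these neurons come from P301S mice and all were exposed to seeds. A negative neighbour could have been full of soluble phosphorylated or oligomeric tau during recording, though labs report differing results on whether seeding produces this widely. If those species impair firing, both groups would be affected, and the evidence would have been rinsed away. Secondary-only controls cannot reveal that loss.

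GCaMP, meanwhile, reports calcium entry, whatever drives it. By day 21, hippocampal cultures commonly fire in synchronised bursts, so neighbours largely inherit one event rate. A less excitable neuron could still join every burst. Amplitude might expose fewer spikes per burst, but it also depends on indicator saturation and calcium handling. Equivalence could thus appear with an intrinsic defect, a circuit defect or no defect at all.

Other concerns weigh less. Extraction removes GCaMP, but the grid and residual MAP2 should permit registration. Leftover fibrils should not stain with AT8 if they are unphosphorylated recombinant protein, and a low dose given two weeks earlier is unlikely to resemble filled cell bodies in any case.

I am fairly confident that the proposal risks a misleading equivalence, and I would make two changes. First, fix before permeabilising, and score AT8 intensity continuously alongside an aggregate-selective stain, so that neurons with inclusions, diffuse phosphorylated tau and little of either can be compared. Second, end each recording with graded field stimulation under synaptic blockade, so that each neuron's threshold is tested without network drive. I would let that comparison guide the cell-intrinsic decision, since similar spontaneous activity alone is not evidence for a circuit mechanism.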